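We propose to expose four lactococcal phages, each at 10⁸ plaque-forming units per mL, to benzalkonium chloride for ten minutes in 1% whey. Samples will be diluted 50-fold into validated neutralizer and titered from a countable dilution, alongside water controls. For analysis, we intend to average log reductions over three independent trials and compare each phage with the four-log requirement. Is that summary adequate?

Many reviewers would ask whether killing continues past the stated contact time, but the validated neutralizer answers that. I considered instead whether the values being averaged mean what they claim. A count of objects drops when its members merely stick together, and replication preserves that bias. In phage work, this requires a sanitizer that bundles infectious particles so that they share a plaque. Polymeric biguanide can do so, overstating inactivation even with sound neutralization, and its titers must be compared across times and dilutions for erratic rises and falls.

Your agent, however, is benzalkonium chloride. It gives consistent inactivation curves with lactococcal phages, and the ordinary calculation is adequate for it. I support the analysis as written. Calculate log₁₀(control titer ÷ treated titer) for each trial, give the mean and spread for each phage, and judge each against four logs.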